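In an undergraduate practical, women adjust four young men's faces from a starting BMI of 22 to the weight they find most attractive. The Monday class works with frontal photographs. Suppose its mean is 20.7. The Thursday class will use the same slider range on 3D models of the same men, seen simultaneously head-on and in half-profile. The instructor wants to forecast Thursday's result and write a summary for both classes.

Question 1. What should the instructor forecast, and why?

She should forecast about 20.7 + 1.4 = 22.1. Two-view 3D faces tend to be set heavier than frontal photographs, so Monday's slimming will probably disappear. Changing the raters, or the men used to make the transform, would typically account for only a tenth or two.

Question 2. If the forecast holds, why not summarize two equal classes as preferring 21.4?

That average suggests a shared taste for leanness, although the whole reduction comes from the photographs. She should test each format against 22 and report both. She should also inspect Thursday's individual trials, because random settings would average near 22 as well.

Question 3. How could she check the correction?

She should have every student adjust both formats in randomized blocks and average the paired differences. The check matters because 1.4 is a rough guide drawn from few faces, all young, white and male. It will not reveal why the formats differ or which better reflects everyday attraction.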